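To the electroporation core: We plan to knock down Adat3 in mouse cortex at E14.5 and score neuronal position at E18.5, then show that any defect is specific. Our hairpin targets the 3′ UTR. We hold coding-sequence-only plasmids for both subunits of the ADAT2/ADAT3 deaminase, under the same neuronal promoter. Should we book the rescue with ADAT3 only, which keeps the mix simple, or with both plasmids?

Reply: You needn't fear that the hairpin will silence your rescue, because the construct lacks the UTR.

The choice matters because the protein you are replacing works as half of an assembly. A plasmid doesn't necessarily restore the cell's normal proportions, and a subunit made beyond the supply of its partner may never become functional. Unpaired ADAT3 tends to aggregate in vitro, and endogenous ADAT2 is probably too scarce to stabilise the added protein, though that is unproven in neurons. The simpler mix would leave the neurons misplaced, and you might reject a sound hairpin.

Please book both plasmids. ADAT3 alone fails to rescue this defect even though ADAT2 was never targeted, so its failure is no proof of an off-target effect. Alongside a non-targeting control, we'll run knockdown with empty vector, ADAT3, ADAT2 and the pair. We'll also express ADAT2 and the pair without knockdown to catch overexpression effects. Start the ADAT3 titration around 0.75 µg/µl with ADAT2 present, and keep the lowest dose that rescues fully. Recovery with the pair, but with neither single subunit, is the result that would support specificity.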